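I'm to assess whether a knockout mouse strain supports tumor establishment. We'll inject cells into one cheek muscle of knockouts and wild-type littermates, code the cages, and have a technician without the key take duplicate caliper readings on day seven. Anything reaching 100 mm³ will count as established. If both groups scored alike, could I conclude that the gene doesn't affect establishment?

Observer expectation is the obvious worry, but the coding keeps genotype from the technician.

What bothers me is that we'd be naming a composite after one part. That inflates the part, most severely when it's scarce. Arginine-rich histone powder gets weighed out as the protein H3, though it can be mostly other histones.

Our powder is the pinch of cheek, and much of it is muscle. Failed implants could score as successes, hiding a real difference between strains. So equal scores wouldn't clear the gene.

A cheek reading near 100 mm³ can mean almost no tumor, and blinded duplicates won't change that. I'll request CT with automated subtraction of the mirrored healthy side, scan uninjected mice to find the detection floor, and define establishment above it. Failing that, I'll keep every injected mouse and compare time to a large size threshold.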